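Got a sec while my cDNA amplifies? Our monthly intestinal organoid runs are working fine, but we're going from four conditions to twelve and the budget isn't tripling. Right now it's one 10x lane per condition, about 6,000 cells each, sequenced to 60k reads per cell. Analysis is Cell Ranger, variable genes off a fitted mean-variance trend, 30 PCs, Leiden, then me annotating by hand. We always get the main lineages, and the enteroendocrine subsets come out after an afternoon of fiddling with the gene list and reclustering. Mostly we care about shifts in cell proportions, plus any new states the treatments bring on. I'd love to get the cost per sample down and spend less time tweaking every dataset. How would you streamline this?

I'd multiplex the conditions and cut sequencing to about 25,000 reads per cell. Label each condition with a TotalSeq hashtag matched to your species and chemistry, pool all twelve, and spread the pool over four lanes at about 20,000 recovered cells each. After removing doublets and unassigned cells, expect roughly 5,000 per condition. That's your current lane count and about 40% more expression reads, plus 1,000 to 2,000 hashtag reads per cell.

Before switching, downsample an old run to 25,000 reads and check that the enteroendocrine subsets survive. Test the hashing on your dissociated organoids too, since digestion can weaken staining. Lipid tags are the fallback. If harvests fall on different days, price up 10x Flex or Parse, which let you fix and batch samples, though Flex only sees genes in its probe set.

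For proportions, independent cultures matter more than extra cells, so aim for at least three, with a control in every pool. If the main lineages are enough, two lanes will do. Rare cells are the constraint: at 1%, 2,500 cells gives you only 25 enteroendocrine cells, so keep four lanes or enrich separately if their subsets matter.

To stop the fiddling, build one carefully annotated reference from your existing runs and map each new dataset onto it with Seurat label transfer or Symphony. Do it in two stages, with main lineages first and then a dedicated enteroendocrine reference using the gene list you've already refined. Pooling old runs should resolve those subsets much better than any single month does. Script this with fixed settings, and test proportions with propeller, using cultures as replicates.

Mapping can force new states into old labels, so keep one automatic Leiden pass and inspect only clusters with poor mapping scores or strong treatment enrichment. Pseudobulk differential expression within each lineage will catch subtler responses. Save today's leftover cDNA and libraries as usual, since you can always sequence an interesting run deeper.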